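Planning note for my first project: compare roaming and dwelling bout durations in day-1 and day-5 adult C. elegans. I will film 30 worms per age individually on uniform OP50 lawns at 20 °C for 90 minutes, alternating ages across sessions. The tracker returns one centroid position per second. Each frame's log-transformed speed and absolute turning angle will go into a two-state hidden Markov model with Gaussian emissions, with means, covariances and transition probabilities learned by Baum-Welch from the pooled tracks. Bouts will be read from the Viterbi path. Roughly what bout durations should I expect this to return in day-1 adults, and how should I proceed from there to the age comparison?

The starting point is the timescale of the behavior. Roaming and dwelling typically last from tens of seconds to many minutes, with dwelling generally longer on good food. Whether the model recovers those durations depends on what a single frame contains.

At one-second resolution, a dwelling worm makes brief forward and backward movements, and a roaming worm occasionally pauses or reverses. When displacement is small, centroid jitter also makes the turning angle nearly random, while the logarithm magnifies differences among near-zero speeds. The strongest two-way split may therefore be between moving and momentarily still.

The transition probabilities might seem to protect against this, but Baum-Welch learns them from the same frames. The model assumes observations are independent given the state, so it readily explains a few consecutive slow frames as a state change. A learned probability of staying of 0.9 implies a mean bout of only ten seconds, whereas five minutes requires about 0.997. Viterbi decoding removes some isolated flips but will retain such short runs. The likely output is thus bouts of a few seconds to a few tens of seconds, an estimate from the movement timescales that will depend on tracker noise.

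Thirty worms per age and alternating sessions address sampling and session effects, but cannot repair the segmentation. Because older worms move more slowly and pause more, differences in fragmentation could masquerade as differences in state persistence.

As written, the analysis carries a high risk of timing runs and pauses instead of roaming and dwelling. Speed and turning should be averaged in roughly ten-second windows before fitting the pooled model. The decoded states should then be checked against a few blindly annotated videos at each age, especially for slow day-5 roaming being called dwelling. Once they agree, durations can be compared with the worm as the replicate and bouts cut off by the recording treated as censored.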